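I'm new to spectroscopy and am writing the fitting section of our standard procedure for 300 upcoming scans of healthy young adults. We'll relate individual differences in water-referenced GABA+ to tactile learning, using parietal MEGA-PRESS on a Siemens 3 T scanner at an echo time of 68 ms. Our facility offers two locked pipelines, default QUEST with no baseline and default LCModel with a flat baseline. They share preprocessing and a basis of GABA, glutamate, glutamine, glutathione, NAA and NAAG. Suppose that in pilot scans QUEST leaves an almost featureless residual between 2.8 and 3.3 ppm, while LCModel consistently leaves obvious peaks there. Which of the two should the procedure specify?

A small residual is persuasive only if the model contains the signals that are really present, and this basis does not. At 68 ms, the difference spectrum includes co-edited macromolecules beneath GABA at 3.0 ppm. It also normally contains signal near 3.2 ppm, from other co-edited resonances and any imperfectly subtracted choline. The first contribution belongs in GABA+, but the second does not.

The best case for QUEST is that it can broaden individual basis signals, letting GABA absorb the underlying macromolecules. LCModel constrains relative linewidths more tightly and may leave some legitimate GABA+ unfitted. If the difference were confined to 3.0 ppm, that would favour QUEST.

However, its residual is featureless all the way to 3.3 ppm. None of the six metabolites properly accounts for the 3.2 ppm feature, and there is no baseline to absorb it. Cleaner input cannot be the explanation, because preprocessing is shared. The likeliest reading is that QUEST stretches GABA or a neighbouring component over unrelated signal. LCModel's recurring peaks are what a constrained fit should leave when its basis is incomplete.

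Would that absorption matter here? A constant addition would be harmless to a correlation with learning. But subtraction errors vary with movement and frequency drift, and a freely broadened peak can turn those variations into apparent differences in GABA+. Neither water referencing nor 300 participants removes that contamination. LCModel's incomplete capture of macromolecules is also a cost, but it should be comparatively uniform in healthy young adults, and so less damaging to their ranking.

Specify LCModel with the flat baseline. I am moderately confident, since contamination of QUEST's estimate is an inferred risk that the residuals alone cannot prove. State in the procedure that recurring residual peaks near 3.0 and 3.2 ppm are expected with this basis and are not, by themselves, grounds for rejecting a scan.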